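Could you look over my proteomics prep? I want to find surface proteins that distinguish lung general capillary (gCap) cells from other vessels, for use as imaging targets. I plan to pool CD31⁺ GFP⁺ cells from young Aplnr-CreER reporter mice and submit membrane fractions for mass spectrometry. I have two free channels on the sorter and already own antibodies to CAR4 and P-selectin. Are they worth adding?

Spend those channels on CD157 and Kit. Your driver also marks some arterial and venous endothelium, so an abundant vein protein could end up on your target list. Expect around 4% of labeled cells in tissue to be in arteries and veins, with tiny vessels possibly undercounted. Their share after sorting is unknown, and detecting GPIHBP1 won't help because labeled venules express that gene too.

Your existing antibodies would remove little. CAR4 marks aerocytes, and P-selectin marks a venous subset, both largely GFP-negative already.

1. Start from live, single CD31⁺ GFP⁺ cells lacking CD45, EpCAM, and Ter119.
2. Use fluorescence-minus-one controls to exclude CD157⁺ venous cells and keep Kit-high cells. This panel is only a candidate until you test it.
3. Run qPCR on starting, kept, and discarded cells. Look for loss of Slc6a2, Amigo2, and Gja5 from the kept fraction, with Aplnr preserved.
4. Narrow the gates until depletion levels off or protein yield becomes limiting.

Call the proteome gCap-enriched, and stain sections containing arteries and veins for each shortlisted target.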